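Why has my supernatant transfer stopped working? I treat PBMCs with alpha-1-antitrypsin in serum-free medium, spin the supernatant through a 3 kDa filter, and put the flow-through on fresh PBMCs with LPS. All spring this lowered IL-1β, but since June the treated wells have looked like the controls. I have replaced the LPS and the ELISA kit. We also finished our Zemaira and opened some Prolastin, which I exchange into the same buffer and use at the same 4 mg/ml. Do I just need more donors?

The product switch is the likeliest cause, and more donors are unlikely to rescue it. This effect goes with a free thiol at Cys232. Zemaira is purified with a reducing step and is thiol-rich. Prolastin is thiol-poor, and changing its buffer won't remove a disulfide cap, so expect little or no suppression. Ignore rankings from ATP-triggered assays, where the oxidized form is the one that works.

Run a fluorimetric thiol assay on your exchanged Prolastin and on Zemaira, ideally from your spring lot. Subtract the blank and divide by 77 µM, your protein concentration, to get thiols per molecule. Test the filtrates immediately after spinning, too. Expect several micromolar thiol in active ones, although no cutoff is established.

Then compare both products on the same donors, with untreated-cell, oxidized-protein and no-cell filtrates as controls. If only Zemaira works, continue with that lot.

The supporting data are limited and the mediator is unknown. To test the explanation, selectively block Zemaira's thiol, and see whether reducing Prolastin and thoroughly removing the reductant confers activity.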